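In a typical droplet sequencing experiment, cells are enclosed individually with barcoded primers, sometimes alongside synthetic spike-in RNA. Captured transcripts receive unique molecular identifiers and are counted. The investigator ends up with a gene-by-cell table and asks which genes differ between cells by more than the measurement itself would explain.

Independent capture makes a constant gene's count k_i approximately Poisson(N_i M), where N_i is the droplet's endogenous total and M = Σk_i/ΣN_i. Hence k_i/N_i has variance M/N_i, and over n droplets, V = ΣN_i(k_i/N_i − M)²/(n − 1) should equal M on average. Select genes with V well above M.

Omit spike-ins throughout. They can carry extra noise that endogenous genes lack, so an overdispersed curve fitted to them conceals signal. Not every laboratory finds this, so test whether your rare transcripts sit near V = M.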